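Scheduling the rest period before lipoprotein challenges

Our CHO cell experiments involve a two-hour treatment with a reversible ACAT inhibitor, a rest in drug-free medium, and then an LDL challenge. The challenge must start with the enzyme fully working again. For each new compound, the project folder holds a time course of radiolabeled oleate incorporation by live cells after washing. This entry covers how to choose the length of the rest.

1. Do not schedule from the oleate curve. Cholesterol collects beside inhibited ACAT and fuels a burst after washing, so incorporation reaches control levels before the enzyme has recovered.
2. Collect treated and vehicle triplicates before washing and across the next two hours, handling both alike so that washing effects cancel.
3. Dissolve each well in 75 µL of 2.5% CHAPS, 1 M KCl, 50 mM Tris and 1 mM EDTA with protease inhibitors to free ACAT from its membrane.
4. Chill 10 µL for five minutes with 100 µL micelles (11.1 mM phosphatidylcholine, 9.3 mM taurocholate, 1.8 mM cholesterol). This matters most, because excess cholesterol equalizes substrate.
5. React with about 10 nmol albumin-bound labeled oleoyl-CoA for ten minutes at 37°C, staying in the linear range. Extract and count the TLC-purified ester, correcting for blank and protein so that wells are comparable.
6. Check that unwashed cells show dose-dependent inhibition, because dilution can imitate recovery.
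7. End the rest once activity levels off at time-matched vehicle values. Extend sampling if necessary, since tight-binding compounds can persist beyond eight hours.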